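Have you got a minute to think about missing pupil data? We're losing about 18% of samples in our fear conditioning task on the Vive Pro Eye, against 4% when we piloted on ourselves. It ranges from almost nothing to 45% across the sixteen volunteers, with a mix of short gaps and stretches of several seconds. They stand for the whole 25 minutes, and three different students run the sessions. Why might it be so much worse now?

My best bet is headset fit. You knew how to seat it on yourselves, whereas volunteers rely on three students who may each do it differently. Plot the existing loss by student, by minute and around stimulus onset to separate the likely causes:

1. Poor fit or slippage shows as loss that follows one student, or starts after movement. Have everyone centre the eyes, set the lens spacing, tighten the top strap and rear dial, and support the cable.
2. Glasses, mascara or low eyelids cause loss from the start. Ask for contact lenses where possible and no eye makeup, and adjust the headset height. Glasses can push the rubber flaps at the bottom of the headset over the tracker's illuminators, so fold these down during fitting.
3. Eye closure clusters around the threat if people are bracing, or builds late if they're tiring. Remind them to keep their eyes open, and offer seated rests between phases.
4. Fogging builds gradually and blurs the picture. Warm the headset for ten minutes beforehand, and check that the lenses stay clear when worn.

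Gaps of 100 to 400 ms are mostly blinks, so concentrate on the long ones. Before each session, record for a minute and refit if loss exceeds about 10%. If that fails, use the better eye or run people seated.

For analysis, interpolate only gaps under about 500 ms, and compare loss between CS+ and CS− trials, since a difference could bias your conditioning effect.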